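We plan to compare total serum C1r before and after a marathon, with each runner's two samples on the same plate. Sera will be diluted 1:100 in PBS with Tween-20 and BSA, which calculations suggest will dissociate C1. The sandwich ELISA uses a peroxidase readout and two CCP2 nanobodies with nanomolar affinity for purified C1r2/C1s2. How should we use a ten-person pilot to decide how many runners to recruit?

Variation between plates is the familiar concern, but keeping each pair together largely removes it.

More important is that the binders have been proven only outside the structure in which their target naturally resides. Inside such a structure, a site can be unreachable however tightly it binds elsewhere. Microscopists meet this pattern when an antibody stains a protein across the nucleus yet misses it in small nuclear bodies, possibly through masking or poor penetration.

Here the structure is C1, and only a calculation says that it will be gone. If it persists, pilot readings may lie near blank. Their scatter would then describe background noise, and a sample size derived from it would be meaningless.

In practice, CCP2 nanobodies can fail in serum at 1:100 even without added calcium, probably because C1 remains assembled over their epitopes. Before the pilot, add 1 mL of 0.5 M EDTA per 100 mL of diluent, giving 5 mM, for both sera and standards. Compare serum and purified C1r with and without it, looking for a gain in serum alone. Since complete recovery is unproven, check that more EDTA adds nothing and that corrected dilutions agree. Then run the pilot in that buffer, and base recruitment on the standard deviation of its paired differences.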